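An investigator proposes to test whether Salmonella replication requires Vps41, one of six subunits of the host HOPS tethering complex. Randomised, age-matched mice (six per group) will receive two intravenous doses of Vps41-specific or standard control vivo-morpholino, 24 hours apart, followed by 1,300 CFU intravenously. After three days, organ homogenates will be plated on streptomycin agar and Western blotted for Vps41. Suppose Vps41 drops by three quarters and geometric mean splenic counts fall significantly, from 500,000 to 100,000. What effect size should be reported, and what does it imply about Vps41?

Your colony counts respond to viable, streptomycin-resistant bacteria in the spleen at day three. With a resistant Salmonella strain, other organisms should contribute almost nothing. If Vps41 were irrelevant, you would expect similar counts in both groups, since they receive the same inoculum and delivery chemistry.

One thing that could give the same drop is an effect of the morpholino itself, such as inflammation from its carrier. The standard control shares that carrier and backbone, so you would need a sequence-specific side effect strong enough to cut the burden fivefold. That is possible, and a second sequence would strengthen the case, but it is less likely than an effect of the knockdown you have confirmed.

You might also wonder whether Vps18, which binds Vps41, falls too. A morpholino acts by base pairing with RNA, and contact between two proteins gives no reason for their transcripts to share a target. Vps18 could be destabilised by losing its partner, but it sits in a core shared with CORVET and should largely persist without a peripheral subunit. It would need to fall substantially to matter, and even then the loss would be a consequence of depleting Vps41. This doesn't undermine your comparison.

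Finally, plating measures the net result of seeding, division and killing. Both groups have expanded far beyond the 1,300 CFU injected, so the result fits reduced net growth, although it cannot separate slower division from greater killing.

Report a fivefold lower geometric mean splenic burden, equivalent to an 80% or 0.70 log10 reduction, with a confidence interval calculated from the log counts, alongside the 75% knockdown. This supports Vps41 being needed for full Salmonella growth in the mouse spleen, consistent with a role for HOPS. It does not show an absolute requirement, and the remaining growth may rely on residual Vps41 or on other routes.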